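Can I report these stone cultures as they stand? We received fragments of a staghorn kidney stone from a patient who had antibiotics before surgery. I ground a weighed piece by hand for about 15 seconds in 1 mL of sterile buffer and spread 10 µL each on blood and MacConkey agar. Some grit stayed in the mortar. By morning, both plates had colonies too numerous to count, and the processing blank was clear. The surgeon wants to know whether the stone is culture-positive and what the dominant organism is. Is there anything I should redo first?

Best answer: A 10 µL inoculum holds just 1% of a 1 mL suspension, so each colony stands for 100 colony-forming units (CFU) per mL. A stone that releases only a few hundred organisms can therefore go from positive to negative if a little more of it stays in coarse pieces. This is a concern after antibiotics, when survivors may be few and are probably trapped inside the fragments. For such stones, one brief cycle of bead beating is preferable to a quick grind.

Your colonies, however, are too numerous to count. Several hundred colonies already represent tens of thousands of CFU/mL, which is hundreds of times the detection limit. Releasing more cells from the grit could only make a positive plate more crowded. Your grinding was adequate for the surgeon's question, so carry on as usual.

1. Report the stone as culture-positive with heavy growth, and record the fragment's mass and how you processed it.
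2. Streak each colony type for isolation. The MacConkey plate will help if something is swarming across the blood agar.
3. Keep the original plates and the blank at 37°C in 5% carbon dioxide until 48–72 hours have passed, and inspect them for slower growers.
4. Identify the dominant organism and any others you can separate, then run your routine susceptibility tests.
5. Confirm that the blank has stayed clear, and compare the identification with the patient's urine cultures. A matching species supports true recovery.
6. If someone needs a number, plate tenfold dilutions of any promptly refrigerated suspension, noting the storage time. With 10 µL plated, CFU/mL equals colonies × 100 × the dilution factor.

Add the normal comment that these conditions miss anaerobes and some fastidious organisms. You have no reason to process another fragment before reporting.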